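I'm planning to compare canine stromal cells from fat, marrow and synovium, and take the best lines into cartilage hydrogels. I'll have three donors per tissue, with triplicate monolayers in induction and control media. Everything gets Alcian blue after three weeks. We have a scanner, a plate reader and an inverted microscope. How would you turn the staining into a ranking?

Consider what a single number per well would add together. When several processes feed one signal, assigning the sum to your favourite flatters it, especially where it contributes least. EEG researchers meet this when people continuously rate a slowly changing sound. The rating task adds peaks of its own, so a summed "hearing response" may mostly measure the task.

Your scanner and plate reader would both combine deposited matrix with any stained cell bodies. In horse cultures, lines that build little cartilage can look as blue as productive ones, with the colour held inside the cells. For dogs that is only a suspicion, but it could put the wrong tissue first, and control medium wouldn't expose it if induction brings it on.

So start with the microscope, and establish where the blue is before measuring it. Stain at pH 1, have someone code the plates, and pair brightfield with phase contrast at 10× and 20×. Blue cells separated by clear gaps would confirm the problem. Rank only on matrix spreading between and beyond cells, relative to each line's controls. Then check for type II collagen after 28 days in hydrogels, including one rejected line to test the screen.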